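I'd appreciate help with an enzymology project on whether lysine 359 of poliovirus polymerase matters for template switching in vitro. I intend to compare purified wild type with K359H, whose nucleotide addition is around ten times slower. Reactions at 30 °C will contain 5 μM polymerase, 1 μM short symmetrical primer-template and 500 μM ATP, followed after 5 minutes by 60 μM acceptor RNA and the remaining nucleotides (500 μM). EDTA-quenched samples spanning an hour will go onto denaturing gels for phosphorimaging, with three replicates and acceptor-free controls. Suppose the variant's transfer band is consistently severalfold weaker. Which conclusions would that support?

The transfer band comes at the end of several steps: the polymerase must assemble on the donor, extend the primer, engage the acceptor and copy it. The first worry is that K359H simply never gets far enough to switch. However, wild-type poliovirus polymerase adds nucleotides at roughly tens per second once assembled, so a tenfold slower enzyme should still copy a short template in seconds at 500 μM nucleotide. Addition would need to be orders of magnitude slower again to remain limiting across an hour. The same argument applies to copying a short acceptor.

Assembly is slower than addition, but you have excess enzyme and a five-minute preincubation with ATP to form stable elongation complexes. Lysine 359 acts chiefly in the chemistry of nucleotide addition, so there is little reason to expect a severalfold assembly defect that persists throughout the time course. Your gels will also show this directly, through primer consumption and full-length donor product, including in the acceptor-free lanes. Express transfer product relative to total extended primer, which also corrects for modest differences in active enzyme between preparations.

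With donor extension comparable, as I would expect, a consistently weaker acceptor-dependent band supports the conclusion that K359H impairs template switching in vitro, and thus that residue 359 matters for efficient transfer under these conditions. The time course will show whether the variant transfers more slowly, reaches a lower plateau, or both.

It would not show that the lysine has a switching role separate from catalysis. Slower addition onto a briefly paired acceptor, or less untemplated addition at the donor end, could be how the substitution reduces transfer, and either would be a real switching defect. Nor would it establish an effect on recombination in infected cells.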